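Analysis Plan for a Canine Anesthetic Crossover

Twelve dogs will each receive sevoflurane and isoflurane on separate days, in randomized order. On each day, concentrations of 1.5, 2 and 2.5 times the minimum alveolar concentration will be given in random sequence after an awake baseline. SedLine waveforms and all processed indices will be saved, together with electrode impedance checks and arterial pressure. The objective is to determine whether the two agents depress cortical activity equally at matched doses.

No epoch will be excluded solely for its artifact percentage. SedLine sometimes flags heavily suppressed canine EEG without movement, so automatic exclusion could understate suppression. If flagging differs between agents, exclusion could also create a false drug difference. Evidence for such differences is limited, and their cause is unknown.

A reviewer blinded to agent will read raw EEG alongside suppression ratio and muscle activity. Nearly flat stretches with little muscle activity and acceptable impedance will be retained as probable suppression, and dose and pressure will be reviewed. Stretches obscured by movement or electrode faults will be removed. Unflagged periods will receive the same review, because low artifact does not exclude heavy suppression.

The primary outcome will be 100 × suppressed time / total time, scored from readable raw EEG and compared with the monitor's ratio. It will be calculated per dog and condition before paired differences are averaged. Artifact will be plotted against suppression and muscle activity within dogs. We will tabulate lost time by condition and repeat the comparison with all flagged epochs included and then excluded.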